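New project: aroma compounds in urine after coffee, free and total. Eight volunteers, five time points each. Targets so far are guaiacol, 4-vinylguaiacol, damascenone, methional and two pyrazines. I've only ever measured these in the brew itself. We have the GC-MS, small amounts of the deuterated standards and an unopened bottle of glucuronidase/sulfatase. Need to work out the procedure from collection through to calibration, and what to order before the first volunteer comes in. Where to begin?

Begin with a pilot on two or three people's urine before and after coffee, once ethics approval is in place. Free levels will be far below those in the brew, and the phenols mostly conjugated.

1. Order collection containers, PTFE-capped glass vials, acetate buffer, dichloromethane, unlabeled standards, a creatinine assay, and glucuronide and sulfate controls. Budget for about 150 extractions, including the 80 study measurements.

2. Collect at baseline and 1, 2, 4 and 8 hours, after two days without coffee or smoked foods. Record volumes, aliquot and freeze at −80 °C, along with some brew.

3. Digest 5 mL at pH 5 and 37 °C with about 1,000 to 2,000 glucuronidase units per mL, comparing 2, 4 and 16 hours. Include enzyme-only and no-enzyme controls, since incubation might generate methional, damascenone and 4-vinylguaiacol.

4. Spike free and digested aliquots, equilibrate, extract twice with dichloromethane, concentrate gently to 100 µL and run in SIM. If sensitivity is poor, use more urine or try SPME, especially for damascenone and the pyrazines.

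5. Calibrate at six or seven analyte-to-label ratios from 0.1 to 10, and check recovery in pooled baseline urine.

Snail enzyme can raise even methional and damascenone, which have no obvious conjugation site. If that's your enzyme, try roughly 10 and 30 times their respective free spikes in the pilot digests, with 30 times for 4-vinylguaiacol and several hundred for guaiacol. Report the extra methional and damascenone as released or formed by treatment, since their precursors are unknown.

Use the pilot to set separate free and total spikes before buying more deuterated material, but ask about lead times now.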